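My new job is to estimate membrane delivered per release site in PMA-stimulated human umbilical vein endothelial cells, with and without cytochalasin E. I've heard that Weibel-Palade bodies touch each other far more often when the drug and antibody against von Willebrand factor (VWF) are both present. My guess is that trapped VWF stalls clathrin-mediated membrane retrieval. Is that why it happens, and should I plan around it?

Stalled retrieval is the likely explanation, but it has not been demonstrated. Retained cargo might simply keep granules recognisable for longer, so I won't write a stall into my model.

The effect itself is established, and I must plan around it. Together, the agents raise contacts roughly fivefold, whereas the drug alone doesn't raise them and antibody alone hardly does. Live labelling would inflate my granule count per site under either explanation.

I'll stimulate without antibody, fix, label external VWF with antibody and 10 nm gold, and take my counts from those serial sections.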